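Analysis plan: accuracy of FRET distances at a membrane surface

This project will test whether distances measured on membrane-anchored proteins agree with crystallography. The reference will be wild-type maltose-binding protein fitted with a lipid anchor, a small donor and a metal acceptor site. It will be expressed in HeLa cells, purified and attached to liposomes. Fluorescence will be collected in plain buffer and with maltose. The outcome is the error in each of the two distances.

The important detail is the combination of an intact pocket and a mammalian host. Such protein can purify closed, apparently retaining a cellular ligand through washing and ion exchange. Calling it open would charge the whole conformational change to measurement error. Support for this is thin, comes from HEK293T cells and does not identify the ligand, so we will verify both states directly.

1. We will build W340A into every reference construct to weaken the pocket. This is the decision that most affects the outcome.
2. We will titrate the labeled mutant and fit occupancy = [L]/(Kd + [L]). A Kd near 280 µM is expected, so the closed condition will be 10 mM maltose, or 97% occupancy. We will adjust it if the fit requires.
3. We will use a cleft pair that shortens on closure and a hinge pair that lengthens. If both read closed and neither responds, we will investigate bound ligand before changing probes.
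4. In each state, we will measure donor fluorescence with and without acceptor. Efficiency will be E = 1 − Q/Q₀, where Q is the with-to-without ratio and Q₀ is that ratio for a construct lacking the acceptor site.
5. Buffer readings will be assigned to the open structure only after both pairs show saturable, opposite responses of roughly the predicted size.
6. Because heterogeneity compresses apparent changes, we will average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for its mean. We will assume a full width at half maximum of 8 Å, repeat over 6–9 Å, and compare the means with crystal β-carbon distances.

If the native pocket proves essential, we will try bacterial expression or unfolding and refolding, subject to the same acceptance test. Any preparation that already switches fully may be used unmodified.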